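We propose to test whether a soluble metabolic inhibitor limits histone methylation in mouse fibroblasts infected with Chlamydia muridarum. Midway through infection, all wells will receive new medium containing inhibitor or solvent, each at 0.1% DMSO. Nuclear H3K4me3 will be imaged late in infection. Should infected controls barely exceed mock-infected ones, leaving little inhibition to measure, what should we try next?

Unequal solvent exposure is the usual objection, but your DMSO is matched. I am more concerned that every control is fed during the experiment. A baseline procedure with activity of its own can cancel part of the effect under study. Worm embryologists meet this with dextran, a supposedly passive tracer that gathers around the division spindle for unknown reasons, so that correcting against it can erase a protein's real enrichment.

Your feed could similarly flatten the contrast, and you might conclude that this species hardly affects methylation. In HeLa cells carrying C. trachomatis, a medium change at 24 hours by itself partly reduces hypermethylation at 48. For your species and host, that is only grounds for suspicion.

To settle it, repeat with untouched, fresh-medium-only, vehicle and inhibitor wells, both infected and mock-infected. Deliver inhibitor or solvent in about 100 µL of each well's own medium. If feeding is responsible, untouched infected wells should exceed the refed ones, and you should keep dosing without replacement.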